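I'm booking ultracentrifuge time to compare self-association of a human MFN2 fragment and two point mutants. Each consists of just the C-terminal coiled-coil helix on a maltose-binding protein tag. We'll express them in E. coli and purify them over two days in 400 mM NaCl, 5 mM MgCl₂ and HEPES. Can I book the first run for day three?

Best answer: Before fixing a date for an assembly measurement, ask whether the host provides anything that drives assembly. A trigger carried through purification raises the baseline and hides the effect of whatever you do next.

Your buffers do allow that with the commonly used truncated MFN2, which includes the GTPase domain. It retains bacterial nucleotide and arrives mostly dimeric. Emptying it takes 1 M NaCl through lysis and Ni-NTA, then overnight dialysis at 800 mM, with magnesium withheld until gel filtration.

But that requires a nucleotide-binding site, and your helix has none. Bacterial GTP has no pocket to occupy, so it cannot be what holds your fragments together. Keep your buffers and your two-day purification, and book day three.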